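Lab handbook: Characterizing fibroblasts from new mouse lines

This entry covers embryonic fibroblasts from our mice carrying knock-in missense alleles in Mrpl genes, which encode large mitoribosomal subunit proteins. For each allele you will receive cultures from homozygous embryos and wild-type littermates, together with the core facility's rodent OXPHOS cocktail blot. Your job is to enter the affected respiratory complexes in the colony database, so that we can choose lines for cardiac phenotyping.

1. Check which complex IV subunit the cocktail detects. Rodent cocktails often use MT-CO1 and human ones MT-CO2. In human fibroblasts with mitoribosomal defects, MT-CO2 can look normal despite complex IV deficiency, although it is mtDNA-encoded. The evidence is sparse and does not establish how MT-CO1 or mouse cells behave, so test each line with steps 2 and 3, which matter most.

2. Blot nuclear-encoded COX4 on its own membrane, because at about 17 kDa it crowds NDUFB8. Normalize to total protein. COX4 may itself be depleted, so it must never serve as the loading control.

3. Assay respiratory chain enzyme activities even if only NDUFB8 is low. Otherwise a combined deficiency could be filed as isolated complex I deficiency.

4. Request whole-cell proteomics with several littermate controls if funds allow. Plot log2(mutant/control mean) for every subunit, grouped by complex and by ribosomal subunit, because collective shifts reveal losses that single bands miss. Expect complex II to hold steady. Both ribosomal subunits may drop.

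5. Enter complex IV as "deficient" if activity is below our wild-type reference range, and as "reduced in abundance" if either marker or the subunit group is reproducibly below controls. "Unaffected" requires normal activity and several normal subunits. One normal band earns only "undetermined."

6. Give mutant and wild-type cells either wild-type cDNA or empty vector, and compare mutant/wild-type ratios within each vector. Deficits due to the allele should improve only with the cDNA. Measure uncoupled respiration too, since basal rates can understate rescue.

7. Never label an allele mild or retire a line because its mtDNA-encoded band is preserved. That band does not grade severity, and the heart may be more affected than fibroblasts. Any database statement about translation requires pulse labeling, because a blot measures only accumulated protein.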